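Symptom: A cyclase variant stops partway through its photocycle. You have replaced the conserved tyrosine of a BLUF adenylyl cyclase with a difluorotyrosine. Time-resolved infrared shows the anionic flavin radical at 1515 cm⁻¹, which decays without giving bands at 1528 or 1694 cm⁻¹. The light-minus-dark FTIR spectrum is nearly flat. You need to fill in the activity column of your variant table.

Pulsed infrared reports yield per excitation, and difference FTIR reports only what light changes. A yield too low to detect can still fill a long-lived signaling state under a lamp, while protein already active in darkness cancels from the FTIR. The second spectrum therefore cannot confirm inactivity, and kcat/KM could still be near wild type.

1. Compare visible absorption in darkness and sustained light. A flavin red shift of even a few nanometers hints at function.
2. Whatever you see, assay under continuous light, coupling pyrophosphate release to NADH oxidation at 340 nm. This step decides the table entry.
3. Compare absolute dark rates with wild type. A raised rate suggests pre-activation.
4. Vary ATP, fit v = kcat[E][S]/(KM + [S]), and report kcat, KM and their ratio.
5. Verify the rates with quenched reactions, adding the coupling reagents after illumination.

Meanwhile, enter "activity not determined." The evidence for such hidden activity is narrow and both explanations remain proposals, so only your assay can settle this variant.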